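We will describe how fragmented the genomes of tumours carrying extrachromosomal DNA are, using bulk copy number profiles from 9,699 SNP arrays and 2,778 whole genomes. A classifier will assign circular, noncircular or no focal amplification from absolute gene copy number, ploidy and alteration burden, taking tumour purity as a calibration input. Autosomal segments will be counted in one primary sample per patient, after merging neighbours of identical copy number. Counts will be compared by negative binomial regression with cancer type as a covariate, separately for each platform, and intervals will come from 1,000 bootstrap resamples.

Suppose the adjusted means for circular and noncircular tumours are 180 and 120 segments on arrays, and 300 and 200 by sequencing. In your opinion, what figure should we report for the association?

The absolute excess is 60 segments on arrays and 100 by sequencing, but segment counts depend on resolution, and sequencing detects smaller events. Negative binomial regression with its usual log link estimates a ratio of means, in which a shared proportional difference in detection cancels. Here 180/120 and 300/200 both equal 1.5.

One possible distortion is normal cell contamination, which flattens copy number steps and could hide both segments and amplifications. To explain the result, it would have to remove a third of the segments from noncircular tumours relative to circular ones, within cancer types and similarly on both platforms. That would require a large, systematic purity gap. Both groups already have detectable focal amplification, the classifier is calibrated for purity, and adjustment for cancer type absorbs some further variation. A small residual effect is plausible, but one of that size is unlikely.

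Another consideration is that class and segment count come from the same profile, with alteration burden among the classifier's inputs. Burden ordinarily means the fraction of the genome altered, which correlates with segment count but does not determine it: a few whole-arm changes give a high burden, while many short segments can give a low one. The comparison is therefore a meaningful description of the predicted classes, although it cannot independently validate the classifier or show that circles cause fragmentation.

The figure to report is an adjusted mean count ratio of 1.5 on each platform, meaning that tumours classified as circular have about 50% more autosomal segments than those with noncircular amplification, after accounting for cancer type. Each ratio should carry its own bootstrap 95% interval, with the adjusted means of 180 versus 120 and 300 versus 200 given alongside.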